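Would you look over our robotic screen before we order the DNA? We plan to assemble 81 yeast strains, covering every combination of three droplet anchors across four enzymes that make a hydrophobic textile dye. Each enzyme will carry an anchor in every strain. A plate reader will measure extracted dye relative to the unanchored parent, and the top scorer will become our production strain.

Add "no anchor" as an option, or even your winner could be a poor choice. With prodeoxyviolacein, anchoring several enzymes can beat the parent while delivering less than half the best single fusion's output. Not every lab finds a penalty, so check with your dye.

Fill the first plate with single fusions, beginning with the enzyme whose substrate is most hydrophobic, typically the last. Put the best one and the parent on every combination plate, in triplicate, with promoters and copy numbers matched. Advance a combination only when it outscores that single fusion.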